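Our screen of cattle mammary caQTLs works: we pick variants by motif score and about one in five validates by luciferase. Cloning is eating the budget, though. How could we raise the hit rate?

I'd rank variants on evidence that they are causal in the tissue, and use motif score as a tiebreaker. One in five is respectable, but long LD in cattle means many convincing motif changes are passengers.

I'd filter in this order:

- Fine-map with SuSiE and favor small credible sets, with an inclusion probability above about 0.2. The variant should lie in the affected peak, ideally within 100 bp of the summit.
- Look for consistent allelic imbalance in your ATAC reads after WASP correction, preferably in five or more heterozygotes. This supports a cis effect, though it can't separate perfect proxies.
- Require a motif for an expressed factor, such as STAT5, NFI or ELF5, with the better match on the more open allele. ChromBPNet trained on your reads can improve on simple motif scores.
- Favor colocalization with mammary eQTLs, for example from CattleGTEx, because many accessibility changes don't affect transcription.

Before ordering anything, apply these filters to the variants you've already tested and keep those that separate hits from misses. Also look at how the misses failed. If both alleles sat at empty vector levels, suspect the fragment or the cells, and choose peaks open in your cell line. For lactation elements, try prolactin, insulin and dexamethasone in responsive cells such as HC11. If the fragments were active but the alleles equal, focus on variant choice and replication.

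To cut the cost per candidate, clone only the predicted stronger allele first, as 300 to 500 bp ahead of a minimal promoter, and make the second only if it is active. Amplifying from a heterozygote gives both haplotypes from one PCR, though any linked differences will need separating later.

If you have more than about a hundred candidates and cells that transfect well, price a small MPRA. Pooled cloning makes misses cheap, and you can save luciferase for confirming the best few.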